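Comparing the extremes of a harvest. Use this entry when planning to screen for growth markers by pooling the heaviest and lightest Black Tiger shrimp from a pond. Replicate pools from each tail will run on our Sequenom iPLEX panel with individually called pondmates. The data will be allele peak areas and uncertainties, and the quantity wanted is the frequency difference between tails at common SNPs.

1. Subtract each peak's uncertainty from its area in both tails and all pondmates, calling the results x for A and y for B. Compared with raw areas, this can draw homozygotes into far tighter groups while hardly disturbing heterozygotes.

2. Omit assays with x + y below 3 to screen out weak signals. Afterwards, change negatives to zero to keep proportions in range.

3. Compute p = atan2(y, x)/(π/2) in radians, giving all samples a common scale.

4. Record each SNP's genotype means and standard deviations from the pondmates. Prefer clearly separated clusters, which should give better frequencies.

5. Interpolate each pool linearly, treating the AA mean as 0, the AB mean as 0.5 and the BB mean as 1, and clamp anything outside. Even adjusted homozygotes can sit far inward. The resulting compression can understate a difference between tails, and a correction based on heterozygotes alone cannot undo it.

6. Average the calibrated replicates within each tail to reduce measurement error, and report heavy minus light.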